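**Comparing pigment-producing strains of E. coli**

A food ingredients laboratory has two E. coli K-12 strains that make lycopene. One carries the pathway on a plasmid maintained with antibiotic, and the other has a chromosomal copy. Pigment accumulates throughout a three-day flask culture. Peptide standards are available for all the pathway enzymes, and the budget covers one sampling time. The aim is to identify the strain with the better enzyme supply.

Collect the cells as each strain enters stationary phase, before its density declines. Enzyme levels can be alike in young cultures and drift apart later, and a plasmid's output can drop even with antibiotic present. Since pigment formation continues after rapid growth, a routine log-phase sample could reward a strain that merely starts well.

Find each plateau with a pilot that tracks density, pH and pigment. Then grow triplicates with comparable aeration, pH and, where feasible, antibiotic exposure. Pellet the samples cold and keep them at −80 °C. Calibrate against the peptide standards, express each enzyme in nanograms per microgram of soluble protein, and total the values by operon and pathway.

Should a second harvest become affordable, place it in early exponential growth. A late-to-early ratio clearly under one signals waning expression. Check weak cultures for lost or deleted plasmids.

This advice rests on limited evidence from gas-fed clostridia and may not carry over to E. coli. Confirm it against final lycopene titers, and choose by titer if the two disagree.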